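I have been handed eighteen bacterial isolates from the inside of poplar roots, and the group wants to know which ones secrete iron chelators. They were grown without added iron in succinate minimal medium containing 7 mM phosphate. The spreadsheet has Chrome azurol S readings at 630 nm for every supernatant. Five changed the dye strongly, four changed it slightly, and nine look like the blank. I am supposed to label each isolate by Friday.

Calling those nine nonproducers could write off excellent strains. A bacterium can secrete almost nothing on succinate and plenty on glucose, or the reverse, so simply switching substrates would leave me equally unsure. I will regrow all eighteen on each separately, adding benzoate cultures if there is room, and judge every isolate by its highest titer.

The reduced phosphate might also be costing over half the yield. I will compare it with 70 mM and keep whichever gives more. Phosphate disturbs the dye, so those richer supernatants and their blanks get diluted fivefold in water.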